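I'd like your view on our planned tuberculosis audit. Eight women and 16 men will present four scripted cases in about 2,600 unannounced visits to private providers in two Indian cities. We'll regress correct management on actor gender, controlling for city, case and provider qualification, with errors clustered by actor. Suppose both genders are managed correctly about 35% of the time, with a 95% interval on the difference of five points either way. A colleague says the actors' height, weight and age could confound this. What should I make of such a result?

For height, weight or age to hide a real gender gap, they would have to shift management substantially and in just the direction that cancels it. That seems unlikely when adults deliver identical scripts and the correct action follows from the history. Typical height and weight differences also come with real female and male patients, so they belong in the comparison. Individual actors' quirks feed into your clustered interval, although with only 24 clusters I'd calculate it by wild cluster bootstrap.

I'd take the result at face value. These providers manage women and men about equally poorly, getting roughly a third right, and a gap much beyond five points is unlikely for these cases.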